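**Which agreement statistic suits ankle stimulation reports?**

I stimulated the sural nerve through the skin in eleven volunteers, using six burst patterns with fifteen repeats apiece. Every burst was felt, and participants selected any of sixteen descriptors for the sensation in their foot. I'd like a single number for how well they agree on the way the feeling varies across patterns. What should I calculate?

**Best answer**

People often mark the same change in sensation with different words. Correlating descriptors can therefore badly understate agreement, even after you subtract their baselines, because the changes fall under different descriptors.

Make a pattern-by-descriptor table of selection proportions for each volunteer. Within it, compute the Euclidean distance between every two rows, which is the square root of their summed squared differences. Correlate those 15 distances between each pair of volunteers, omitting self-distances, and average the correlations. That number tells you how far people find the same patterns alike or different, whatever they call them.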